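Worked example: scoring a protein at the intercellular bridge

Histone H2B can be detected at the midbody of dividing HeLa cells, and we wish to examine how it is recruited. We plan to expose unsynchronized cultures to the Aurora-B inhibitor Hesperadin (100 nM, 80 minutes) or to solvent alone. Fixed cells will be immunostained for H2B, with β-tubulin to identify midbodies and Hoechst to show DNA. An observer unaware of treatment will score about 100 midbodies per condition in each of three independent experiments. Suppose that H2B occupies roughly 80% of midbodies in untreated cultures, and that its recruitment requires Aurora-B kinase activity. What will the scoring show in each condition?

We expect about 80 of every 100 control midbodies to stain for H2B, and clearly fewer after Hesperadin. The fraction need not reach zero, because bridges formed before treatment may retain H2B they had already acquired. The size of the fall therefore depends on how quickly that pool turns over. Treated cultures will also contain fewer midbodies, so reaching 100 will take more fields.

Could Hesperadin be acting through another kinase? It is not perfectly selective, but 100 nM is a usual concentration for inhibiting Aurora-B in cells, and the exposure is brief. If recruitment requires Aurora-B, as supposed, inhibiting it is enough to impair recruitment. To overturn the prediction, a second target would have to restore H2B delivery without Aurora-B, and there is no reason to expect that.

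The straightforward prediction holds. Controls will score near 80% and treated cultures lower. With sampling error of roughly four to five percentage points per count, three blinded experiments should readily resolve a substantial fall.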